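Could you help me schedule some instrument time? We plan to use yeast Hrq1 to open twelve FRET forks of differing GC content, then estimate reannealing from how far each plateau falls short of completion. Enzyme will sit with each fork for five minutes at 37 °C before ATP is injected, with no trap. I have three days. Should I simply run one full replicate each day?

Your analysis assigns everything left over at the end to a single process, while every sample is started in the same way. If the starting routine itself limits yield, that loss gets credited to the process you are modelling, and it recurs faithfully in every replicate.

Hrq1 has just such a dependence. Left with DNA and started with ATP, it can unwind only about half as much as when left with ATP and started with DNA. Why is unknown. Reannealing may well contribute to either plateau, but you risk overestimating it, and you cannot assume an equal error for all twelve forks.

Give the first morning to comparing both mixing orders on your lowest, middle and highest GC forks. For the reversed order, incubate Hrq1 with ATP and magnesium for the same five minutes. Keep final conditions at 100 nM enzyme, 2 nM fork, 2 mM ATP and 10 mM magnesium. If the plateaus rise, use that order for your daily replicates, and measure annealing directly before attributing the remainder to it. If they agree, keep your schedule, but examine inactivation and ATP depletion alongside reannealing.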